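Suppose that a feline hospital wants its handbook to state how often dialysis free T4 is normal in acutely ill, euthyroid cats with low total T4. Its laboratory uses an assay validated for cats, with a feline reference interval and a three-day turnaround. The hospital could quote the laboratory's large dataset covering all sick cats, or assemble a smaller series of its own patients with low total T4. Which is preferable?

One might first question the assay's suitability for cats, but it has been validated for them. The weightier matter is that the large dataset describes a broader group than the handbook does. Individuals who are normal on one measurement are usually normal on a closely related one, and including them lifts the overall rate. More observations make that rate more precise without making it more relevant.

Cats with normal total T4 probably lift the laboratory's figure in this way. Clinicians would then regard low free T4 as more unusual than it is in their patients, and might diagnose thyroid failure too readily.

The problem is recognised in dogs. Over 80% of all sick dogs are reported to have normal dialysis free T4, yet for euthyroid dogs with low total T4 the proportion runs from 41% to 97%. Laboratories differ, the reason is unknown, and the range cannot be assumed for cats. The feline gap could be small, and has to be measured.

The hospital should choose the smaller series. It should take one admission sample per cat, keep to one kit and one thaw, and confirm euthyroidism by normal results after recovery. Two to four weeks after discharge, the canine interval, is a reasonable starting point. It can then compare its proportion with the pooled one, and print it with an exact binomial interval and an instruction to retest before diagnosing hypothyroidism.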